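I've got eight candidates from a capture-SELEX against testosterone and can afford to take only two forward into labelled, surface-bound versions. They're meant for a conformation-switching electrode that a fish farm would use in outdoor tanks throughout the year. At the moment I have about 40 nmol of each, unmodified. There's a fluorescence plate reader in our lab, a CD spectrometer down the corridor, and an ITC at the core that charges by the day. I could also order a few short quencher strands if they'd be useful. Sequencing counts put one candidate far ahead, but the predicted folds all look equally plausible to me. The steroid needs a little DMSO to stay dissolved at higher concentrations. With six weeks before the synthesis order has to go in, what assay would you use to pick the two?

I'd use strand displacement, which mirrors your selection. Anneal each candidate (100 nM) with a shared fluorescein strand on its constant flank and an adjacent quencher capture strand (300 nM). Titrate 10 nM to 30 µM testosterone, holding DMSO at 1%. If there's no spare flank, try thioflavin T displacement.

Screen in selection buffer, then filtered tank water at winter, summer and two intermediate temperatures. Temperature shifts the unbound fold, so switching can vanish or reverse while binding survives. If the reader can't cool, chill plates and read immediately. Include a scrambled control, estradiol and cortisol.

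Displacement can miss this, so check the best three by CD with and without testosterone at those temperatures, omitting capture strands and using ethanol stocks because DMSO absorbs in the UV. Then spend one ITC day confirming binding, with DMSO matched. Pick the two that switch strongly in one direction throughout, regardless of counts. Recheck across temperatures on the electrode, since tethering can change the behaviour.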